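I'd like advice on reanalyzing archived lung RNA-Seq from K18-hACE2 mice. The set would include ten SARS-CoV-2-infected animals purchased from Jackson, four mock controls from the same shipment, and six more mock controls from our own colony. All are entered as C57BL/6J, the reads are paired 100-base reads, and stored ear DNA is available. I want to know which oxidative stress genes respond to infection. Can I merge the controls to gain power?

Establish each mouse's Nnt genotype before merging. A whole Jackson-derived cohort can express exon 9 of this redox gene, which C57BL/6J lacks, whereas a repeatedly backcrossed colony will largely be missing it. Your extra controls could make a background difference look like a response to infection.

Take exons 2 and 9 from a full-length Nnt transcript and use BBDuk to find exact 31-base matches in each library, counting a pair once if either mate hits. Clear signal from both means an intact allele. Plenty of exon 2 with no exon 9 means homozygous deletion.

Before accepting a zero, multiply that animal's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers and halve it. You want comfortably more than five. Use the ear DNA to settle weak zeros and to confirm positives and their zygosity.

Now tabulate genotype, source and infection. If genotype is uniform, combine the controls with a source term. If it varies independently, add a genotype term too. If it splits by source, report the confounding and base your main comparison on the shipment's own four controls.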